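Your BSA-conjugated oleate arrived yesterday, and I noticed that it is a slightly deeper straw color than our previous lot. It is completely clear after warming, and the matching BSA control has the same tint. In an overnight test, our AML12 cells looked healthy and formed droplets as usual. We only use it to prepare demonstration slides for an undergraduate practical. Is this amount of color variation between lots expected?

Yes, a slight difference in straw color between lots is normal. BSA carries traces of naturally colored compounds from plasma, and the amount varies from batch to batch. The matching tint in your BSA control points to the albumin as the source.

Since the solution is clear and your AML12 cells stayed healthy and formed droplets as usual, you can go ahead and prepare the practical slides at your usual concentration, with no further testing.

Store it as directed on the label, ideally in small aliquots protected from light so that you only warm what you need.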